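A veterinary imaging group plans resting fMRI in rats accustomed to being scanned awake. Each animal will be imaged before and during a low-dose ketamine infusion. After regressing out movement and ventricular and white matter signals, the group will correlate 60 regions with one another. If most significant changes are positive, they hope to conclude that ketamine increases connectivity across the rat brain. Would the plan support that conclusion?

It would not do so alone, as the make-up of a correlation shows.

Write a region's signal as x = n + a, with a neural part n and an artefactual part a. Treating these as independent, two regions have covariance cov(n1, n2) + cov(a1, a2). Their correlation is this sum divided by the product of their standard deviations. A drug that alters breathing or movement can thus raise the correlation without changing neural coupling. Cleaning can leave some of a behind or remove some of n, and a single pipeline reveals neither error.

In healthy men starting subanaesthetic ketamine during EEG/fMRI, cleaning decides the overall direction. Tissue or physiological regression gives mostly increases, while independent component analysis (ICA) denoising gives mostly decreases. ICA probably reduces drug-related artefacts there, although it may remove neural signal as well. In rats, the reversal is a risk to check.

The first requirement is therefore to vary what is removed while holding the scans fixed. Fit the planned model, then fit it again with ICA noise regressors identified by a classifier such as FIX, trained on suitable rat data. Use 24 motion terms and a 0.01 Hz high-pass filter in every fit.

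The second requirement follows because any added regressor removes some variance by chance. Phase-randomise each ICA regressor until it correlates below 0.1 with the original, preserving its spectrum while scrambling its timing. Fit a third model with these substitutes.

Now compare the balance of significant increases and decreases at a common threshold. If real and scrambled regressors shift it similarly, suspect nonspecific signal loss. If only the real ones do, their content matters, whether it belongs to a or n.

If all three models favour increases, the group can report increases. If they conflict and the drug's noise is substantial or unknown, it should try ICA first as the working analysis, show the results side by side and conclude that the direction depends on the clean-up.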